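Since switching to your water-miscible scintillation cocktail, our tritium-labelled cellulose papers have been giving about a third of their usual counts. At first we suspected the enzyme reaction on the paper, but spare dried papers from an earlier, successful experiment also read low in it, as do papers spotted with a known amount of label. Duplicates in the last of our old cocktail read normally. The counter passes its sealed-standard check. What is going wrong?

The new cocktail is almost certainly counting dry paper less efficiently. Tritium's beta particles travel only about a micrometre, so poorer penetration into the fibres loses many counts, and a sealed standard won't reveal that.

- The simplest fix is to return to your old cocktail, or a water-immiscible one, using thoroughly dried papers.
- To keep the new one, soak each paper in 0.5 ml water, add 5 ml cocktail, shake overnight and count. This works best for label that elutes.
- If covalently bound label still reads low, digest the paper with cellulase first.

To confirm, count equal amounts of label in both cocktails without paper. Similar counts implicate paper contact, while a persisting gap suggests quenching or an unsuitable counting window. Recalibrate with spotted papers before comparing results across cocktails.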